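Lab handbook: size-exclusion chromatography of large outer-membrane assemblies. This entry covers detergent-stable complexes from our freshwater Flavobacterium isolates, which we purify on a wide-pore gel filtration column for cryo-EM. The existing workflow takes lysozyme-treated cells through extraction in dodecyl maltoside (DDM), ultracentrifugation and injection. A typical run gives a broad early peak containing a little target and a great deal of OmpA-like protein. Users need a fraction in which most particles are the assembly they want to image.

1. Apply lysozyme to the pellet obtained after lysing untreated cells in 1% DDM, clarifying and ultracentrifuging. Use 0.5 mg/mL in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, for 15 minutes at 37 °C. The enzyme can now reach peptidoglycan that was shielded in whole cells. Leftover wall is thought to join OmpA-like proteins into particles large enough to elute with the target, so a longer column is unlikely to help.
2. Centrifuge at 140,000 × g for 40 minutes at 12 °C. The assembly pellets again, while untethered proteins should remain in solution.
3. Resuspend in detergent-containing running buffer, clear any aggregates and inject. Identify the main bands by mass spectrometry, because contaminants can match subunits in size.
4. Extend and cool the digestion for fragile complexes, since warmth can promote dissociation or proteolysis.
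5. Process part of each new isolate the old way as a control. The benefit has little direct testing, and it should show as weaker OmpA-like bands relative to the target.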